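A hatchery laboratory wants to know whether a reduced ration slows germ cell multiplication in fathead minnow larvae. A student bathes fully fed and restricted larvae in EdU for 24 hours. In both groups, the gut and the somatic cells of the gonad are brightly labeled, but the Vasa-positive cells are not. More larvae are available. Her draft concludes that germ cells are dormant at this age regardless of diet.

Measure the germ cells again with amplified phospho-histone H3 (pHH3) staining before drawing any conclusion.

**1. Why does the bright soma fail to support her draft?**

It shows only that somatic cells incorporated EdU and that detection worked. In zebrafish larvae, germ cells can multiply without labeling even when most adjacent cells label. Poor incorporation is suspected but unproven. Findings differ between labs and may not extend to minnows, so she must test this herself. Cells make pHH3 themselves, which removes the need for uptake.

**2. How should she prepare the larvae?**

She can adapt the zebrafish procedure. Fix overnight at 4°C in 4% paraformaldehyde, then hold in methanol at −20°C for at least 16 hours. Rehydrate, bleach if necessary in 3% H2O2 with 0.5% KOH for 10–15 minutes, and digest with proteinase K. Block for an hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C. Reveal pHH3 with an HRP secondary and fluorescent tyramide, reveal Vasa with a fluorescent secondary at 1:500, and add DAPI. Digestion, primary antibody and tyramide time should first be titrated on spare normal larvae against a no-primary control, then kept constant.

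**3. How should she score and verify the result?**

She should image whole gonads at intervals of at most 5 µm and count each cell once. Crucially, nucleus-wide pHH3 counts as positive, because scoring only metaphase and anaphase misses prophase. Each gonad's index is 100 × positive germ cells / all germ cells. It compares stage-matched groups but gives no division rate. Germ cell counts every two days, together with TUNEL for death, test any difference. Rising counts across the age of her EdU bath would show that the original assay failed.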